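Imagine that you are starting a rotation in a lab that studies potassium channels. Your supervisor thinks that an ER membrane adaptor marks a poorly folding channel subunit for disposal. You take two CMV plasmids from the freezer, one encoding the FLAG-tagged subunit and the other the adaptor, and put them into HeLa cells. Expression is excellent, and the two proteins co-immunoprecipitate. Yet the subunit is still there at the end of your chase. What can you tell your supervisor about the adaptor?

You can say that it binds, and very little else. Think about who does the work after binding. The subunit must be ubiquitinated and pulled out of the membrane by factors that the cell has in limited supply. With CMV, you may be making so much subunit that those factors can handle only a small share. Adding adaptor just brings more protein to the same queue.

So here is the change that matters most. Give the substrate a weaker promoter. In HeLa, SFFV U3 is a reasonable choice, and the adaptor can remain under CMV. Could you just use less of your old plasmid? It might help, but the cells that receive it can still make too much.

Second, settle the substrate dose. Start with 50 to 500 nanograms per well in a six-well dish, hold total DNA steady, and pick the least you can measure with confidence.

Third, and only now, vary the adaptor. Be sparing, because a large excess can drag down proteins that would ordinarily escape.

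Fourth, put an unrelated FLAG-tagged protein in the same vector as your subunit. Take subunit with adaptor over subunit without, and divide by the matching ratio for that control. This is your fraction remaining.

Fifth, see whether that fraction drops when you express less subunit. If it does, abundance was disguising degradation, and you should work where the curve flattens. Include a known sensitive substrate before you declare anything resistant.

Sixth, repeat the chase. Surface staining will not do, because the surface pool can hold steady while newly made protein is being destroyed.

I should tell you that this advice comes from qualitative observations on one effector and substrate family in HeLa, and saturation is the likely explanation rather than a proven one. Check expression in your own cells, and keep any CMV design that passes the fifth step. Save the freezer plasmid either way, since complexes that linger are handy for co-immunoprecipitation.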